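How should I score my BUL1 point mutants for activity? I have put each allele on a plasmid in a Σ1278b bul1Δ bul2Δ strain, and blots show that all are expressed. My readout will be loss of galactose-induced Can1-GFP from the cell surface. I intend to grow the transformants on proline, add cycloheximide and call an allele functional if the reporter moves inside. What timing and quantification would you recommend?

Switch your sole nitrogen source to 10 mM ammonium sulfate, in minimal medium buffered to pH 6.1. There, cycloheximide still stimulates TORC1, and Can1 removal requires Bul1/2. On proline, the drug sends Can1 inside without Bul1/2 or Art1, so a dead allele could pass as functional. Evidence for that bypass is limited, but you can test it with your empty vector on both media.

Leave out arginine, lysine and histidine, since substrate transport could let Art1 mimic rescue. Cover any auxotrophies with the corresponding genes.

Induce with galactose, add 3% glucose, and wait an hour. Then apply 50 µg/mL cycloheximide for three hours. Bracket each cell's membrane with two concentric ellipses and divide the ring's mean intensity by the interior mean. Rescue lowers this value relative to untreated cells. Before scoring variants, confirm that wild-type BUL1 rescues and the empty vector does not.

Should proline be unavoidable, trigger endocytosis with ammonium in a ypt6Δ host, which blocks recycling. Avoid cycloheximide in that host, because it also bypasses these adaptors there.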